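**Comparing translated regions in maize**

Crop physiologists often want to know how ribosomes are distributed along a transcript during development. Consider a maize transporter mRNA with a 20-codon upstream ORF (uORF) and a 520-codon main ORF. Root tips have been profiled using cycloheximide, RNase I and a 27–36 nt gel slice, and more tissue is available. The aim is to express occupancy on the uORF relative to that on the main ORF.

The length of a ribosome footprint reflects the ribosome's state. An occupied A-site gives roughly 28–36 nt, whereas a vacant one, as inferred from footprint geometry, gives roughly 21–25 nt. The short class persists in cycloheximide and is usually minor, although its share varies among laboratories.

Short footprints can be enriched at start codons and over about the first 25 codons, a stretch longer than this entire uORF. A 27–36 nt slice therefore probably understates the uORF's relative occupancy, even in periodic, reproducible libraries. The remedy is to recover both classes.

1. Titrate RNase I so that sucrose gradients retain monosome and disome peaks.
2. Excise about 20–38 nt from the monosome fraction. This is the essential change. Also take 50–75 nt from disomes, which can accumulate at uORF stops.
3. For each read length, plot both ends around stop codons. Short and long classes should share 5′ ends and differ by about 8–12 nt at their 3′ ends.
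4. Confirm that short reads are periodic. Normalize the classes separately and inspect starts, early codons and stops for enrichment. A small short-read peak does not signify failure.
5. Calculate reads per codon in each ORF for short, long and combined footprints. Ignoring disomes, the corrected ratio equals the long-only ratio × (long fraction on the main ORF ÷ long fraction on the uORF). Hypothetical fractions of 0.9 and 0.75 would raise it by a fifth.
6. Examine disomes separately. At stops, their 5′ ends fall about 30 nt upstream of the monosome 5′ end when collided, or 33 and 36 nt upstream with gaps of one and two codons.

The positional evidence comes mainly from one laboratory, with mixed results elsewhere, and enrichment in leaders is an Arabidopsis average. The uORF bias itself has not been tested directly and may be slight. Use step 5 to measure it in your own samples, since no universal factor exists.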